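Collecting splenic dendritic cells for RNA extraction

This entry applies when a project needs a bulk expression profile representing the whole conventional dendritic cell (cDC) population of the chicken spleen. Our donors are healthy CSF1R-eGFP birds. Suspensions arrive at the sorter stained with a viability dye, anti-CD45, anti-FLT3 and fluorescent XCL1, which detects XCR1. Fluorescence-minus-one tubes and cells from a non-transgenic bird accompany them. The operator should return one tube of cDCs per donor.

1. Trigger on scatter and remove any eGFP gate from the sort hierarchy. Expect around 20% of cDCs to be reporter-negative or low despite normal surface CSF1R. Sorting green cells would leave their RNA out of the profile.
2. Select leukocytes broadly, then singlets, live cells and CD45-positive cells. Dead cells must go because they bind XCL1 without XCR1.
3. Put all remaining cells on a plot of FLT3 against XCL1 binding, because these markers identify cDCs independently of the transgene.
4. Sort the FLT3-high XCR1-positive cluster. Take the XCR1 cutoff from the fluorescence-minus-one tube, and follow the bright cluster's lower edge for FLT3, since macrophage-like cells stain weakly.
5. View eGFP within the sort gate, using the non-transgenic cells as the negative reference. A dim or negative minority should appear, and its absence suggests an inherited gate or threshold.
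6. Keep both fractions in the collection tube and record their proportions for every donor. The 20% figure is based on limited evidence and may change with age.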